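Yeast splicing reporters are designed to turn RNA processing into something easily scored, namely growth. Cells need little spliced product to grow, however, so a defective strain passes when the reporter splices readily. Only a deliberately inefficient reporter separates it from normal on plates. In general, partial defects emerge when a test leaves no surplus.

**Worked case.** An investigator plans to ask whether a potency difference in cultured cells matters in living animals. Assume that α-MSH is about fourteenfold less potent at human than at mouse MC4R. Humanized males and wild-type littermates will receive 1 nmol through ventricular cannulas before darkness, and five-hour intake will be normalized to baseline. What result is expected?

An abundant input creates a surplus, allowing both strong and weak systems to reach full output. Here the peptide dose acts like the readily spliced reporter, and feeding suppression like growth. The genotypes should look alike, inviting the false conclusion that the cell result is irrelevant in vivo.

Customary nanomole doses hide this loss of sensitivity. If response equals maximum × dose/(dose + ED50), a fourteenfold potency loss is clearest at √14, or about 3.7, times the wild-type half-maximal dose, ED50. The actual amount must be found empirically, and the gap can close faster than this simple model predicts: mice can separate near 40 pmol yet look alike at 200 pmol. The investigator should establish the smallest dependable dose in wild-type littermates, then compare genotypes using vehicle, that dose and five times as much α-MSH.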